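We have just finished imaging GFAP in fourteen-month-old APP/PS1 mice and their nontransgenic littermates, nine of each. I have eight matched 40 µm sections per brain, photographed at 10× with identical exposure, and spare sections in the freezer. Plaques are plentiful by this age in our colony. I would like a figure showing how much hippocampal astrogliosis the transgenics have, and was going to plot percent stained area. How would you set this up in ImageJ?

Plan on showing both total and clustered coverage, broken down by subregion. Astrocytes beside plaques become rich in GFAP while distant ones may lose it, so a single hippocampal percentage can put visibly gliotic mice below their controls.

1. Trace the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Threshold all calibrated 8-bit images identically, and record the positive area inside each outline.
3. On that same mask, run Analyze Particles with size 1400–Infinity µm², circularity 0–1 and Show set to Masks. Skip watershed and hole filling. Try the cutoff on a few images, and freeze it once it keeps clusters but rejects most individual cells.
4. Sum areas across each mouse's sections. Express positive area and retained area separately as percentages of outlined area.
5. Test genotype on both, accounting for litter and multiple comparisons.

More clustered coverage with flat or reduced total coverage suggests focal astrogliosis. Evidence for such a reduction is limited, and most labs see an increase, so inspect your overlays and see whether nearby settings give the same answer. Co-stain your spare sections for GFAP and amyloid before describing the clusters as plaque-associated.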